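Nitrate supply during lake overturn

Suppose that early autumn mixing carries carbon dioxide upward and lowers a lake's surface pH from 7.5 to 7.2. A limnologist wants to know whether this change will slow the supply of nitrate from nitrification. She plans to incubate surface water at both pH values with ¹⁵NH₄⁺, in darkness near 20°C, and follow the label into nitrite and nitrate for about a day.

A small response in this experiment can depend on how it is measured. In at least one lake where bacteria are the main ammonia oxidizers, this pH change gives rates 10–15% lower when they are calculated from ammonium's initial label fraction. Isotope dilution of ¹⁵NO₂⁻ shows no reduction.

The standard calculation treats the label fraction as fixed. Release of unlabeled ammonium lowers it, so a treatment with greater dilution appears slower in every replicate. Whether this causes the lake discrepancy has not been demonstrated, but she can test for it in her own bottles.

The essential step is to measure ammonium concentration and ¹⁵N fraction at the start and finish in each treatment. She should then estimate the mean fraction, for example by averaging the endpoints, and try this correction first:

Rate = gain in excess ¹⁵N in nitrite plus nitrate / (mean excess ¹⁵N fraction of ammonium × time).

Here, excess means above natural abundance. If the treatments now agree, she reports the corrected rates and makes no claim of inhibition. A remaining difference is not explained by dilution and should be confirmed with newly collected water.

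A laboratory unable to analyze ammonium isotopes can use paired bottles at rates around 0.5 µM per day. At a few nanomolar per day, the nitrite label changes too little to rely on. For each pH, one set receives 1 µM ¹⁵NH₄⁺ and 1 µM unlabeled nitrite, and another receives 1 µM ¹⁵NO₂⁻ and 1 µM unlabeled ammonium. Concentrations and ¹⁵N fractions of nitrite and nitrate are measured at about 0, 5, 17 and 30 hours. A decrease is supported when both methods show it and unresolved when they conflict. The nitrite method cannot act as referee, since it also counts nitrite from nitrate reduction.

For the overturn budget, she should book the ammonium analyses and recalculate before lowering her estimate of nitrate supply.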